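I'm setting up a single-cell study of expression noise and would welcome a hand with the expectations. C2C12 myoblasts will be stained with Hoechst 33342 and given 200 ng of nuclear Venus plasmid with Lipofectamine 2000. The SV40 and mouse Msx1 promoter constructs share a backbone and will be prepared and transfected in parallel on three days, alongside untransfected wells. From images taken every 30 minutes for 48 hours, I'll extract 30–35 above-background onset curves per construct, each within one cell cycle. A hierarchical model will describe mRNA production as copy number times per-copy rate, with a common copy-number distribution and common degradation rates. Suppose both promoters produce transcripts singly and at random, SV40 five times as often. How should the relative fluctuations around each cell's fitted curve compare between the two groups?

Your signal comes from mature Venus made by all the active plasmids in a nucleus. If transcripts arise singly and independently, their variance equals their mean, so relative fluctuations fall as the square root of total production. Translation, maturation and decay smooth those fluctuations, but do so similarly for two constructs sharing a reporter.

Copy number could mimic a promoter difference, since a cell with five times as many active plasmids would be both brighter and relatively quieter. To cancel your expected difference, though, the Msx1 cells would need about five times as many copies systematically. With a shared backbone, equal DNA and parallel preparation, that is unlikely. Selecting above-background curves may favour higher-copy Msx1 cells, but even a twofold bias would leave a noise ratio of about 1.6. Each cell's fitted curve also absorbs its overall brightness. If the promoters were equally active, you would expect broad but matching noise distributions, so copy variation mainly adds scatter within each group.

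Imaging also contributes to the residuals, especially because accumulated Venus changes smoothly. A fixed background error weighs more heavily on dim Msx1 cells and would widen the gap, while proportional errors from focus or segmentation would narrow it. Neither should reverse the order, but they can shift the measured ratio, so include a measurement-error term. Imaging error is largely uncorrelated between frames, whereas expression fluctuations persist.

You should expect the Msx1 cells to show larger relative fluctuations, by roughly the square root of five, or 2.2-fold in coefficient of variation and fivefold in its square, for the expression component at comparable times after onset. Individual cells will overlap, and SV40 will have the larger absolute fluctuations. That difference follows from transcript numbers alone and would not indicate that Msx1 is burstier.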